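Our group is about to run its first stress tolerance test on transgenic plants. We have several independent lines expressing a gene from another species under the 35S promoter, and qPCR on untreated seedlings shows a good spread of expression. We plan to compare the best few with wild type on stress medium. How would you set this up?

Let expression during the stress decide which lines are best. Stress can weaken a constitutive promoter or destabilize its transcript, so a useful gene may be scarce just when you test it. Evidence for this masking effect is narrow, which makes your own measurement the guide.

1. Grow each line and wild type on control and stress media, in at least three independent pools per condition.
2. Collect RNA at the dose, stage and time used for scoring. If stress slows development, consider adding stage-matched seedlings given 24 hours of stress or mock treatment.
3. With references unaffected by the treatment, compute ΔCt = Ct(transgene) − mean Ct(references).
4. Select the lines with the lowest ΔCt under stress.
5. Beside each phenotype, report retention = 2^−(stress ΔCt − control ΔCt). Values near one indicate steady expression, and drops should be judged against replicate scatter.

If only one line drops, suspect its insertion site and replace it. If several do, a negative tolerance result settles nothing. Test an unrelated reporter with the same promoter and terminator to learn whether your coding sequence is responsible.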